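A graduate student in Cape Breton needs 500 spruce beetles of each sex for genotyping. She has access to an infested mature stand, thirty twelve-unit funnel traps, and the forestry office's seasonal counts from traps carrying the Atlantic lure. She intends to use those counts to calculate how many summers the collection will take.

A quick division could overstate the time severalfold, because it treats the lure's performance as fixed. Catch per trap is approximately local abundance × attraction, and attraction depends on how well the bait matches the population's signal. Eastern production points to MCOL, seudenol and spruce terpenes without frontalin, which can yield roughly four to ten times the Atlantic catch. That expectation rests on limited New Brunswick evidence, so she should check local emissions and retest.

Neighboring traps share abundance, so taking logarithms gives log(expected count) = block effect + lure effect. This implies the Poisson model count ~ lure + (1 | block).

She should therefore randomize the local blend, that blend with frontalin, and the Atlantic lure within ten blocks, using equal terpenes and at least 15 m spacing. Lost collections require dropping that date across the block. After checking overdispersion, she applies a likelihood ratio test and Tukey contrasts.

Females, about a quarter of the catch, set the schedule. With larch beetles excluded, summers needed = 500 / (30 × seasonal females per trap with the best lure).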